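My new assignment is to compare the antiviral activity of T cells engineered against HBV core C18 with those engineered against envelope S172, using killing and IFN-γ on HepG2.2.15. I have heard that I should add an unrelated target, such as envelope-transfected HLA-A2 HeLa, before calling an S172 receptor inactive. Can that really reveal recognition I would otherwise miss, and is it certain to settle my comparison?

Yes, it can reveal missed recognition. There are S172 receptors that stay silent on HepG2.2.15, while S172-specific cells do respond to HLA-A2 HeLa given the S gene. For one of those receptors at minimum, activity extends to killing infected HLA-A2 HepaRG and HepG2 cells richer in envelope. Since C18 CD8 cells kill HepG2.2.15, using that line alone could make core look like the only useful specificity.

No, it is not certain to settle the comparison. My own receptor might fail on every target, and a HeLa response does not demonstrate presentation in liver cells. Which line best reflects a patient's liver is also an open question.

I will try a spread of antigen levels and backgrounds by adding high-envelope HepG2 and S-transfected HLA-A2 HeLa, each beside cells lacking antigen. Those envelope targets check S172 recognition, while the comparison with core needs cells that make both proteins. Any receptor that specifically sees processed antigen will move on, and I will compare the two specificities on infected HLA-A2 HepaRG by IFN-γ, ALT release, HBeAg and viral DNA per well.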